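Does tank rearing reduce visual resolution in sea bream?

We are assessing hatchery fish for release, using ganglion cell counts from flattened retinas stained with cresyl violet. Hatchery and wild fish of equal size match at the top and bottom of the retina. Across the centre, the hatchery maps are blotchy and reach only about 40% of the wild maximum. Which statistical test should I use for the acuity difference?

Best answer: These counts include only cells that took up enough stain to be seen. Thick vitreous hinders staining and can be hardest to remove along the central meridian. It could therefore produce both your blotches and a shortfall that large, leaving the top and bottom unaffected.

Maps alone cannot prove this, so examine both groups' slides before testing anything. Truly sparse central cells look as dark as peripheral ones. Replace any mount with a faint centre, taking the vitreous off thoroughly without damaging the cell layer, and confirm uniform staining before calculating acuity.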